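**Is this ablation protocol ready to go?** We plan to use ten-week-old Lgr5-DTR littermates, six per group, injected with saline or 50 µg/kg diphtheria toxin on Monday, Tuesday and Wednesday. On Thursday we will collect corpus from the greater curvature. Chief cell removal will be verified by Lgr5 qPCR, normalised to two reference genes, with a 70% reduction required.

**Best answer**

Your pass mark assumes that a gene keeps to one cell type while the tissue changes state. Such genes often turn up in other populations, inflating the apparent number of the intended one. In early chick retina, for instance, the ganglion cell marker neurofilament-M is briefly expressed by precursors of the other neurons too.

Your extra contributors would be surviving gland and isthmus cells, which apparently increase Lgr5 once chief cells die. You would read their transcripts as chief cells that escaped.

By Thursday, this can erase the entire expected drop even though almost no chief cells remain. Reports from other labs are mixed, so check it in your colony, but change the criterion first. In situ hybridization has the same weakness. Instead, fix a matched strip from every stomach, stain for gastric intrinsic factor (GIF), and count positive cells per full-length gland. Accept near-complete loss of basal GIF cells, backed by histology, provided the saline controls retain theirs.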